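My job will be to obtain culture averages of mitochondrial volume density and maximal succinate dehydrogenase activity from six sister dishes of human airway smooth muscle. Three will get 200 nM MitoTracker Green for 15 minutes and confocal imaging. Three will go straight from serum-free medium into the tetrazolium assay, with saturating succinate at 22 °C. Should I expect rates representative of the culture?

A live label alongside a functional measurement makes me pause, since observing a cell can change how it works. Recording from certain cortical neurons gradually strengthens their output, possibly because the pipette washes out a calcium buffer. Here the worry would run downward: this staining can lower the enzyme's activity even after washing and with an artificial electron carrier, which is why same-cell work calls for matrix-targeted GFP.

But the dye has to reach the cells being assayed, and mine never meet it. The stained dishes supply only volumes, and nobody wants values paired cell by cell.

So I expect representative capacity under assay conditions, and I'll proceed as written. I'll read optical density at 570 nm every 15 seconds, fit the roughly eight linear minutes, subtract the succinate-free slope and report two population averages.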